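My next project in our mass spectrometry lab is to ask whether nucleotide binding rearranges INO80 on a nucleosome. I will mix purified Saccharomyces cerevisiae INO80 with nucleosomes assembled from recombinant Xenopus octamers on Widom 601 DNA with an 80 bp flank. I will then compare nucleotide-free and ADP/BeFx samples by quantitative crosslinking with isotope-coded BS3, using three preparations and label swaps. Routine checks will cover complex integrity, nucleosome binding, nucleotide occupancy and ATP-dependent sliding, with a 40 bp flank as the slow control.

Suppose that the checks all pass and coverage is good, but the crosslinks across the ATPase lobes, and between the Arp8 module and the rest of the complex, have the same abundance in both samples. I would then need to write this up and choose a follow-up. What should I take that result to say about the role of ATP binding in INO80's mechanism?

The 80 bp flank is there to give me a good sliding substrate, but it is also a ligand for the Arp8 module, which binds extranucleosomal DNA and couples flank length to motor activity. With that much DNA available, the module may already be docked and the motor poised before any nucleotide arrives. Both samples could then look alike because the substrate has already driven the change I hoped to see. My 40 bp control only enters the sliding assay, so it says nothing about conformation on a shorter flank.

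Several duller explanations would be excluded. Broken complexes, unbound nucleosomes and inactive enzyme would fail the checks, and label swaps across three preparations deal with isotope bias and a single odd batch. The source of the histones is harder to dismiss. Would yeast INO80 occupy the same conformations on a frog octamer as on the one it evolved with? It contacts the histones directly, and their sequences have diverged enough that I cannot assume so. Successful sliding shows that some complexes complete the cycle, whereas my crosslinks mainly report where most of them sit. If foreign histones favor an inactive state, nucleotide could bind without detectably closing the lobes or moving the Arp8 module, and every check could still pass.

So the result would say that ADP/BeFx produces no detectable rearrangement on Xenopus nucleosomes with this DNA. It would not show that ATP binding is structurally silent, and I would name the histone species in the claim itself.

Next I will make nucleosomes from yeast histones and run the same two nucleotide conditions beside the Xenopus samples. The flank can stay at 80 bp, since it supports sliding and I want to change one thing. A shift confined to yeast nucleosomes would identify the substrate as the cause of my null.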